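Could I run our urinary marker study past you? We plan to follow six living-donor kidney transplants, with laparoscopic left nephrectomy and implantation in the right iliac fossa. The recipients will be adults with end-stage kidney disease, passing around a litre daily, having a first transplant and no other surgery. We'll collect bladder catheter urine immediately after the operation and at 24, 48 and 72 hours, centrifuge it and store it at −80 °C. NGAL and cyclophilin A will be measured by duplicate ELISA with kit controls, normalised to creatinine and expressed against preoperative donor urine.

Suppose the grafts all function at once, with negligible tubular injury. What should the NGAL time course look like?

The reference urine comes from healthy donor kidneys, whereas the recipient's bladder collects from the graft and two diseased kidneys that remain in place. Whether this matters depends on how much NGAL each supplies.

As rough estimates, healthy urine contains 10–20 μg of NGAL per gram of creatinine. Urine in end-stage disease often contains several hundred to over a thousand micrograms per litre, so a litre daily supplies perhaps 300–1,000 μg, against around 10 μg from one healthy kidney. Brisk graft diuresis dilutes this, but creatinine normalisation cancels the water. Even with 2–3 g of creatinine excreted on the first day as the retained pool clears, the native contribution would be roughly 100–500 μg/g, around ten or more times a typical donor value. Native output would need to fall by well over 90% to become minor, which cannot be assumed within 72 hours.

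Recipients also start with high plasma NGAL, often five to ten times normal or more. A working graft immediately filters this pool of several milligrams. Its tubules normally reabsorb nearly all filtered NGAL, but the sudden load may exceed their capacity, and even a few percent escaping adds around a hundred micrograms or more. This contribution should fade over the first day or two as plasma levels fall.

NGAL should therefore be well above the donor baseline immediately after surgery, plausibly tenfold or more, then decline over 24–72 hours while probably remaining elevated. This would resemble reperfusion injury followed by recovery despite an essentially uninjured graft. Preoperative recipient urine and paired plasma samples would help estimate the background. Isolating graft urine requires an externalised ureteric catheter, if one is clinically indicated, and even that urine includes filtered NGAL. Cyclophilin A needs the same checks before any rise is attributed to the graft.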